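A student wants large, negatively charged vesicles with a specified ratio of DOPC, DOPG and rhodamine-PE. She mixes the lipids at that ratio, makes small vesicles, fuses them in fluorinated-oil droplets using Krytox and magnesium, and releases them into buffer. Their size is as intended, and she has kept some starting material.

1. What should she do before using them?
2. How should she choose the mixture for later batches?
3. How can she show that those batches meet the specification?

**Answer 1.** She should measure how well each lipid was retained, using LC-MS with internal standards on the starting material and product. Each final-to-initial signal ratio, normalized to DOPG's, is a relative retention. Correct size says nothing about this. DOPC and the label tend to be retained only a third as well as DOPG, so a modest DOPG fraction can more than double.

**Answer 2.** She should divide every desired fraction by its relative retention, then divide each quotient by the sum of the quotients. With retentions of one third, a 15% DOPG goal requires about 5.5% at the start. Because this prediction has not been validated, she should try 4%, 6% and 9%, allowing for fewer vesicles at low DOPG.

**Answer 3.** She should run LC-MS again on the finished batches. A zeta potential more negative than that of an extruded standard at the target ratio, in the same buffer, hints at remaining enrichment. It cannot prove it, because residual Krytox or magnesium may also alter the reading.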